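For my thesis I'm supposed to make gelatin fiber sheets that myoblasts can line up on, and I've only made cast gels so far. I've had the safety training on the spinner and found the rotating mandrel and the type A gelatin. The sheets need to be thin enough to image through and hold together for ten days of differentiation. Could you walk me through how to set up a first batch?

I'd electrospin directly onto coverslips and crosslink with EDC/NHS. The glass keeps thin sheets flat as the cells contract, and EDC gives much less autofluorescence than glutaraldehyde.

1. Dissolve gelatin at 20% w/v in 80% acetic acid for 2 to 3 hours at 40°C. Use it that day, since acid slowly degrades it.
2. Cover the mandrel with foil and tape coverslips down securely, marking the direction of rotation.
3. Start with a blunt 21G needle, 0.5 mL/h, 15 to 18 kV and a 12 to 15 cm gap, ideally below 50% humidity.
4. Aim for a surface speed of 8 to 10 m/s, about 2,000 rpm on an 8 cm mandrel, within its rating. Check a short test run under the microscope. Raise the gelatin concentration if you see beads, or the speed if alignment is poor.
5. Collect for 10, 20 and 40 minutes to compare thicknesses. A faint haze you can read through is about right. Cut around the coverslips so you don't peel the fibers off, then desiccate overnight.
6. Crosslink overnight in fresh 50 mM EDC and 20 mM NHS in 95% ethanol. Keep water low, because untreated fibers dissolve in it.
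7. Disinfect in 70% ethanol for 30 minutes, wash three times in sterile PBS and soak in medium overnight.
8. For C2C12 cells, seed about 20,000 per cm² and switch to 2% horse serum near confluence.

Keep a few cell-free sheets in medium at 37°C for the full culture period. If the fibers survive the first two days, start a cell pilot alongside them. If they merge or dissolve, double the EDC and NHS. If sheets lift, pin the edges with a silicone ring or use aminosilane-treated glass.

If you need freestanding sheets, spin thicker and fix them to frames before crosslinking. Blending in PCL helps if they still tear, though it needs a different solvent and images less clearly.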